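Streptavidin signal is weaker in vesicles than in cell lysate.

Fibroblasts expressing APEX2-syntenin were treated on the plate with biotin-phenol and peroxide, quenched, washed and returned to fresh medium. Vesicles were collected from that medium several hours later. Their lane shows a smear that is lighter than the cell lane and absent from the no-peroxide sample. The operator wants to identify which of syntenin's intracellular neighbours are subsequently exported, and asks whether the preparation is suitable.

**Assessment:** The preparation suits the question. Plate labelling becomes a problem when the reaction must occur within vesicles already diluted in conditioned medium, which should be pelleted before labelling. Here the proteins acquired biotin inside cells and left afterwards. A lighter lane is reasonable because only some tagged protein is exported.

**Action:** Keep the existing order of steps. Lyse the collected vesicles, capture on streptavidin beads, and process the no-peroxide sample alongside them. As usual, confirm that the cells stayed healthy during collection so that debris is not mistaken for secretion.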